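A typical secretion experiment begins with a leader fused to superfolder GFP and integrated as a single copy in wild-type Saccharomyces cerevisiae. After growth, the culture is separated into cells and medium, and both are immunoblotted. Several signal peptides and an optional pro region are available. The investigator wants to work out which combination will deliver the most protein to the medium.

A hasty prediction would equate faster transport with higher yield and favor Ost1 plus the α-factor pro region. It would overlook losses further along the route.

Approximate secreted output as S × T × E × (1 − V). Here S is synthesis, T is the fraction entering the endoplasmic reticulum, E is the fraction of that leaving, and V is the fraction then diverted to the vacuole.

Behind the posttranslational α-factor signal peptide, the pro region mainly raises T. Behind cotranslational Ost1, T is already high. Quicker exit adds no yield, probably because bulk flow keeps E adequate. That leaves V, which is larger for the hybrid, for unknown reasons. It follows that this GFP should be fused directly to Ost1.

To estimate V, disable the sorting receptor Vps10. If secretion rises F-fold with the other terms unchanged, V ≈ 1 − 1/F. In Pichia, V is negligible for this GFP, and the hybrid works well.

These terms depend on the protein, and laboratories report differing rankings. Verify yours by measuring yield and cleavage with Ost1 alone, the hybrid and the complete α-factor leader.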